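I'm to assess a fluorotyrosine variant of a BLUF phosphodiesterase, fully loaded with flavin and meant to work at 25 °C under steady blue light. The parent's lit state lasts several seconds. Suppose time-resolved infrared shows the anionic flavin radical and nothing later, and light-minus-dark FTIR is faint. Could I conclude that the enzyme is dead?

Missing cofactor is the obvious worry, but full loading disposes of that. My difficulty is that I'd be judging sustained output from a response per flash and a subtraction. Rare events add up when their product lingers, and subtraction erases whatever both conditions share.

Here the lamp could gradually fill a long-lived state that each pulse barely populates, while protein already switched on in darkness would cancel from the FTIR. Both errors would push me towards discarding a working enzyme.

A BLUF cyclase with these spectra can have nearly wild-type catalytic efficiency, probably for those reasons. For a phosphodiesterase that's only a suspicion, but I couldn't count the FTIR as confirmation. I'll look for even a small visible red shift under sustained light. Whatever that shows, I'll measure substrate hydrolysis in darkness and continuous light beside the parent, varying substrate to get kcat, KM and their ratio.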